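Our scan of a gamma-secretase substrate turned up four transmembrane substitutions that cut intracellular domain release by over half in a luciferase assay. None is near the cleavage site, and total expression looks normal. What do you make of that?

They could be real recognition mutants, since distant transmembrane residues can affect docking, helix flexibility and entry into gamma-secretase. First, though, I'd suspect that less substrate is reaching the enzyme. Normal total expression can hide ER retention or, if your construct needs it, reduced ectodomain shedding.

The quickest test is to blot the membrane-bound C-terminal stub in wild type and all four mutants, with and without overnight DAPT at 5 to 10 micromolar, alongside surface staining. Low surface levels point to trafficking. Normal surface levels with little stub even in DAPT point to shedding, which you can bypass with an ectodomain-truncated construct. A stub that accumulates without inhibitor suggests impaired cleavage.

For those candidates, incubate CHAPSO-solubilized membranes, at about 0.25% detergent, for two to four hours at 37°C and measure intracellular domain production relative to starting stub, with an inhibitor control. This largely bypasses trafficking. It also checks the reporter, because a shifted cut can expose a destabilizing N-terminal residue and lower luciferase despite normal cleavage. Mass spectrometry of the product would settle that.

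If the defect holds, put the four on a helical wheel. Clustering suggests a contact with the enzyme or a dimer partner, while loss of glycines suggests stiffening. Comparing leucine, alanine and glycine at those sites is a useful next step.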